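Tracer injections are meant to reveal which young cortical neurons send axons to lower brain regions. Small injections miss the earliest-born group, so assigning every unlabelled neuron to the other class can reverse the classes' apparent birth order.

A fluorescent reporter of fibroblast activation has a blind spot in time. Soon after a mouse's heart attack, most activated cells are still dark, probably because fluorescence trails the protein it reports, and they get sorted as resting. Both methods miss cells systematically, and those cells are filed under the wrong heading.

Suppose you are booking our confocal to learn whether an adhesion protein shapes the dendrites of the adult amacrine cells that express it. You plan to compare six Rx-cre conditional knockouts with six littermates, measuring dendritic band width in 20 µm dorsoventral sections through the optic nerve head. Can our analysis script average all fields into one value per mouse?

That average would file every cell under its animal's genotype. Cells that Cre missed, like untraced neurons or dark fibroblasts, would enter the wrong group, and their normal dendrites would make the protein seem less important than it is. More fields from the same plane would keep that bias.

With Rx-cre the gaps can be regional, with full deletion in nasal retina and a mosaic elsewhere, including where dorsoventral sections pass. This rests on limited observation, so please check your colony by staining oriented wholemounts for the target protein.

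Mark each eye before removal and note its side. If deletion is best nasally, embed for nasotemporal sections through or near the nerve head. Add a target-protein channel to see whether normal-looking cells still express it. We will then average nasal fields as your primary result, against controls at matching eccentricity, and list temporal fields separately.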